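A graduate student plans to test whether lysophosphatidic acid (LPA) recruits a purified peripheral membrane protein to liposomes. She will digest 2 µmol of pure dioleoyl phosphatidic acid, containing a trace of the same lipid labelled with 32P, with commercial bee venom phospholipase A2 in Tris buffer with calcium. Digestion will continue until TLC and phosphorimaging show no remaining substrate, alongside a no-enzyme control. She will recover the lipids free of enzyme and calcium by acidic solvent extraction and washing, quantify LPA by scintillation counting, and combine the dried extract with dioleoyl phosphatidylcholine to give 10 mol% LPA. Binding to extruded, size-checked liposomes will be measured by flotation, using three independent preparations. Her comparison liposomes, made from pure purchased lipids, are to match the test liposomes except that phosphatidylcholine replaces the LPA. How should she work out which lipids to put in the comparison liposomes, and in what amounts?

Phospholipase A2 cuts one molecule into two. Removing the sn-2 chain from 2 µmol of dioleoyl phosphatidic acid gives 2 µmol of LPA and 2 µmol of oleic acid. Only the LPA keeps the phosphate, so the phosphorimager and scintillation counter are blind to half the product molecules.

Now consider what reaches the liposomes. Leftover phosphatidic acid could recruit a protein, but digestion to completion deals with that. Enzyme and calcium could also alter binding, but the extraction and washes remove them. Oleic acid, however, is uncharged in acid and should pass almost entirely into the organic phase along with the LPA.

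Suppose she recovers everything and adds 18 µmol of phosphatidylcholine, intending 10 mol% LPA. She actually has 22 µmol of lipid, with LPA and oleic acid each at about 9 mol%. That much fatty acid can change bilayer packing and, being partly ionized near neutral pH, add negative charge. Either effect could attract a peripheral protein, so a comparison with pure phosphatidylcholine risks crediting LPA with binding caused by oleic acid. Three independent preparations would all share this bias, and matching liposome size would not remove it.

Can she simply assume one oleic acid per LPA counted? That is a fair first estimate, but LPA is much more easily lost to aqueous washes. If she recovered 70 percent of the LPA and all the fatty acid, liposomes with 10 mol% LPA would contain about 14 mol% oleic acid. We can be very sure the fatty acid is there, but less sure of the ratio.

Nor can we be sure that there are only two products, since an enzyme purified from venom may bring other activities with it. Digests with the commercial bee enzyme can contain monoglyceride, a result that comes from limited experimental evidence rather than from the reaction scheme. Contaminating phosphatase is the likely but unproven cause, and the usual amount is unknown. Any monoolein formed would carry no 32P, survive the washes and enter her liposomes unseen, where its effect on packing could be mistaken for an effect of LPA.

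She should therefore look at the unlabelled lipids directly, separating a little of each extract by TLC in hexane, diethyl ether and acetic acid (60:40:1) and staining with primuline. A dilution series of oleic acid and monoolein on that plate gives their amounts, and counting gives the LPA. After including all of them in the lipid total, she can make each comparison with matching mole fractions of purchased oleic acid and whatever monoolein is present, using extra dioleoyl phosphatidylcholine in place of the 10 mol% LPA.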